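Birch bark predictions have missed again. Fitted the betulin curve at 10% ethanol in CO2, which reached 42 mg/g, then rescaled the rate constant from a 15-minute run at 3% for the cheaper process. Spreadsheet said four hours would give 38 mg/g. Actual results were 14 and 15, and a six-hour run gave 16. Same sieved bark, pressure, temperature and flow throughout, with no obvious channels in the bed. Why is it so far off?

Most likely the spreadsheet kept the 42 mg/g plateau, which doesn't hold at 3% ethanol. Less ethanol can lower the plateau as well as the rate, possibly because the bark holds betulin that the weaker fluid can't release. Your 15-minute run was too short to show that. It doesn't always happen, and some weaker conditions nearly catch up with time, so check the late part of each curve. At 3%, gaining about 1.5 mg/g in the last two hours suggests a practical ceiling in the high teens, so longer runs are unlikely to rescue it.

Two other causes are worth a quick check. Betulin may be depositing after the restrictor with less ethanol to wash it through, so rinse that section with warm ethanol and assay it. If you find much, add makeup ethanol there. The modifier pump may also underdeliver at low flow, so weigh its reservoir over a run and reprime if it falls short.

Then re-extract a spent bed at 10%. Recovering most of the missing 26 mg/g would confirm that it stayed in the bark.

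For the cheaper process, run 5% and 7.5%, collecting at 15, 30, 60, 120 and 240 minutes, and fit both plateau and rate for each. If either is still climbing, keep collecting before you trust its fit. Presoaking the bark in ethanol is also worth one run. Compare cost per gram of betulin, because a short run at 10% may well win.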